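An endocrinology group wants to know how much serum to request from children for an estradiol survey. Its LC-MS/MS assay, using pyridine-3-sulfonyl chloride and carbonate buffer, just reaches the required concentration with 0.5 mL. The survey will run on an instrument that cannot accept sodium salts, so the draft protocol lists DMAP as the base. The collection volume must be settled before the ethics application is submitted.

The usual approach is to keep the volume and trust the isotopic standard, but that standard corrects concentration without replacing lost signal.

Product area follows A = kCVY, where C is concentration, V is serum volume, Y is derivatization yield, and k combines recovery and instrument response. At constant noise, quantification requires a fixed minimum area. Holding C and k fixed therefore requires constant VY, which gives V = 0.5 mL/R, where R is yield relative to carbonate.

With DMAP and this reagent, R is roughly two fifths, so each child would need to supply about 1.25 mL, assuming the extra matrix adds no suppression. Even dansyl chloride would lose around a third of its product. DMAP's usefulness with the activated aryl fluoride MPDNP-F does not carry across reagents.

Use quinuclidine free base in acetonitrile instead. Its R should be near one, keeping the request at 0.5 mL. Because supporting data are sparse, measure R first: react equal estradiol amounts with quinuclidine and carbonate, desalt identically, and divide the first absolute product area by the second. Confirm the quantification limit in serum before submitting.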